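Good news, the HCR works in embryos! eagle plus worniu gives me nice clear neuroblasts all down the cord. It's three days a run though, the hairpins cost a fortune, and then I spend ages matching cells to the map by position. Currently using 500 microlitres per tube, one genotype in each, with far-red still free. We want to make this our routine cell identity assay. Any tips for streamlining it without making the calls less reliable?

I'd cut the volumes first and put msh (Drop) in far-red, which tackles both the cost and the matching. Position alone can mislead in the thorax, where a fifth eagle neuroblast, provisionally called NB3-4, sits in the expected NB3-3 spot, with NB3-3 just lateral to it.

Try 100 microlitres for hybridisation and amplification, with about 10 to 20 microlitres of settled embryos in a small tube. Keep concentrations unchanged, usually 60 nM for each hairpin, and keep the washes large. That cuts hairpin use fivefold. Make sure the embryos stay submerged and move freely, and still snap-cool the two hairpins separately.

Use a third amplifier and score the same segments at stage 12, once all have formed. Set aside the posterior pair, NB6-4 and NB7-3. Of the remaining eagle/worniu cells, NB3-3 is msh-negative, NB2-4 is msh-positive and anterolateral to it, and thoracic NB3-4 is msh-positive and immediately medial to it. Engrailed marks segment boundaries and confirms the posterior pair if you gain a channel, but can't separate NB3-3 from NB3-4. It's uncertain how often all five are detectable, so check in your wild types, using the abdomen as a control that should lack the medial cell. If you mostly care about the NB3-3 lineage in older embryos, eve is a better use of far-red because it marks the EL progeny.

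For time, keep the overnight hybridisation and try three to four hours of amplification, which makes it a two-day protocol. Bright targets often tolerate that, but go back to overnight if the faintest eagle or msh cells drop out. Fixing in bulk and storing embryos in methanol at minus 20 also lets you run several genotypes in parallel.

I'd keep genotypes in separate tubes unless you can tell them apart independently of the phenotype. If you use a lacZ or GFP balancer, its probe can share the msh channel, provided its pattern stays clear of the cells you score.

Before switching over, split one batch between the current protocol, small volume alone, and small volume with short amplification. Score about five embryos each blind, and adopt the quickest version that gives the same counts and no more ambiguous calls. Keep spare embryos from that batch as a positive control for later runs.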